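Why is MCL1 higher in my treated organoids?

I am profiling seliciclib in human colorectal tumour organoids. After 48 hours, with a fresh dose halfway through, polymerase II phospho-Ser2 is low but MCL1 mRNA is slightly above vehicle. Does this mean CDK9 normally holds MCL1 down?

Such a pattern can arise when a transcript drops within hours and then rebounds. In colon cancer cells, MCL1 can do this within a day while phospho-Ser2 stays suppressed, so your endpoint cannot establish repression.

Organoid timing is uncertain, so measure RNA and phospho-Ser2 together at about 4, 24 and 48 hours. Normalise phospho-Ser2 to total polymerase II and divide by time-matched vehicle. Take the direction from the earliest sample clearly below one. Meanwhile, call your result a possibly compensatory response to prolonged treatment.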